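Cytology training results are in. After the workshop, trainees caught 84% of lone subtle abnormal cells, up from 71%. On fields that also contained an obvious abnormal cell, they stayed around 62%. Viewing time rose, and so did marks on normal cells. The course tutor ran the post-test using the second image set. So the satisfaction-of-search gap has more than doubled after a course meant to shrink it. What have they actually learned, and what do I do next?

They have probably learned to keep looking until they find something, and to accept more doubtful cells. That raises lone hits, viewing time and false marks, but an obvious cell still ends the search. The gap grew from 9 to 22 points entirely because the baseline rose, so they are no worse at finding second cells.

The test itself could also have caused this. Ask the tutor exactly what was said, since "every field contains an abnormality" could produce the same pattern without any learning, especially without feedback. That promise keeps people searching for a first cell but leaves a second optional. The second set may also have easier lone cells, which you can check by giving both sets to untrained readers.

First, split false marks and viewing time by field type. Extra time and late false marks mainly on fields without an obvious cell suggest searching until something turns up. More false marks everywhere suggest a generally lower threshold.

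Then retest with scripted instructions ("Fields may contain no, one or several abnormal cells"), counterbalanced sets, about half normal fields and confidence ratings. More hits at the same false-positive rate would show better recognition. Show the same subtle cells with and without an obvious neighbour, to different trainees.

If the 62% holds, add practice on multiple-abnormality fields with immediate feedback and a full sweep after the first find. Judge the course on second-cell detection and false marks.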